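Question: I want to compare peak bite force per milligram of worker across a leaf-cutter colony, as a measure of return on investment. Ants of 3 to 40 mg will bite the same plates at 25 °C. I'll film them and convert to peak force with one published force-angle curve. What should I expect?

Best answer: You are supplying part of the answer in advance. When a fixed ingredient of a model is wrong, whatever you estimate inherits the error. Brain scans sorted into tissues with a standard reference map, for instance, can come out with biased amounts of gray and white matter.

Your reference is the curve. If it penalises wide gapes, it will boost the small workers, probably exaggerating their advantage per milligram.

The best opening angle can itself change with size. Estimates from just one species run from about 65° in the smallest workers to 50° in the largest, so small ants may open wider yet be nearer their peak. Vary plate spacing within each size class, fit each class's optimum, and convert forces with that class's own curve.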